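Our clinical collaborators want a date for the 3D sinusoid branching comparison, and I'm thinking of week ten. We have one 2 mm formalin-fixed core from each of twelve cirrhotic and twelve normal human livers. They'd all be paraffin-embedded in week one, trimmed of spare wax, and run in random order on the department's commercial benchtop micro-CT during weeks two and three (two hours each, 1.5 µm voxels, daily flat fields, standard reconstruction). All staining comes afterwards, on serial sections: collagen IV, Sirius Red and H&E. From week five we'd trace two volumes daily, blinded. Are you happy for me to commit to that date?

A benchtop micro-CT with standard reconstruction mainly maps X-ray attenuation. To turn that map into branching counts, sinusoids must survive processing, span enough voxels, and differ visibly from the hepatocyte plates beside them.

Is size the obstacle? Sinusoids are roughly 5 to 10 µm wide, so 1.5 µm voxels put several samples across most lumens, even with some shrinkage. Trimming the wax removes needless material, daily flat fields and random order address scanner drift, and blinding limits tracing bias.

But what lies on either side of a sinusoid wall during the scan? The lumen holds mostly paraffin, and its surroundings are unstained tissue infiltrated with paraffin. Both consist of light elements and attenuate similarly. The stains arrive afterwards and contribute nothing to the scan. Large vessels and fibrous septa may show, but after two hours at such small voxels, the faint difference marking a sinusoid is likely to be lost in noise. Labs report mixed results here, though, and some do see fine detail in unstained, wax-embedded tissue. Phase contrast could help, but nothing described is set up to exploit it.

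Could careful tracing compensate? Branching depends on continuity, so every missed connection or false bridge changes the result. Cirrhosis also narrows sinusoids and deposits collagen around them, so tracing errors could differ between groups despite blinding. The serial sections might allow a reconstruction, but registering them is a substantial job outside this schedule.

Twenty-four volumes at two a day take twelve working days, which fits comfortably if they are traceable. Yet tracing begins only after every core is in wax, when adding a contrast agent would mean reprocessing irreplaceable tissue.

I would hold off on promising week ten and keep the study cores unembedded. First put spare liver, ideally normal and cirrhotic, through the exact protocol, and compare a small traced region with matching sections. If lumens and junctions can be followed reliably at the planned pace, embed the cores and give the date. If they cannot, establish a contrast stain such as phosphotungstic acid before embedding, again on spare tissue, and set the date once that works.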